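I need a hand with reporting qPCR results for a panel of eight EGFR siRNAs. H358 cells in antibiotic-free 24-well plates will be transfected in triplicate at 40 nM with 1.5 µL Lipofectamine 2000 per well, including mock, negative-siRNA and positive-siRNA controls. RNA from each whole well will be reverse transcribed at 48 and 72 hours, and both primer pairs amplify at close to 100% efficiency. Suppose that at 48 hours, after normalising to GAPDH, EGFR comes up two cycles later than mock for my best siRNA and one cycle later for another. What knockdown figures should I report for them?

The detail that matters in turning cycles into knockdown is amplification efficiency, since a cycle represents a twofold difference only if the product doubles each round. Both your primer pairs are close to 100%, so the standard 2^(−ΔΔCt) calculation applies. A small departure would hardly matter over so few cycles: at 95% efficiency, a two-cycle delay would mean about 74% knockdown instead of 75%.

For your best siRNA, a ΔΔCt of 2 leaves one quarter of the EGFR mRNA, so report about 75% knockdown. For the other, a ΔΔCt of 1 leaves one half, so report about 50% knockdown. Describe both as reductions in EGFR mRNA at 48 hours, normalised to GAPDH and relative to mock. Because you extract whole wells, these are averages over the whole population, which is the usual way to compare siRNAs transfected under the same conditions.

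Calculate the mean and spread of your triplicate wells on the ΔΔCt scale, then convert the mean and its limits to percentages. The resulting error bars will be slightly asymmetric. Show the negative siRNA, which should sit near mock, and the positive control alongside the panel, and give the 72-hour values separately against their own mock. A suitable sentence would be: "At 40 nM, the two siRNAs reduced EGFR mRNA in H358 cells by approximately 75% and 50% relative to mock at 48 hours."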